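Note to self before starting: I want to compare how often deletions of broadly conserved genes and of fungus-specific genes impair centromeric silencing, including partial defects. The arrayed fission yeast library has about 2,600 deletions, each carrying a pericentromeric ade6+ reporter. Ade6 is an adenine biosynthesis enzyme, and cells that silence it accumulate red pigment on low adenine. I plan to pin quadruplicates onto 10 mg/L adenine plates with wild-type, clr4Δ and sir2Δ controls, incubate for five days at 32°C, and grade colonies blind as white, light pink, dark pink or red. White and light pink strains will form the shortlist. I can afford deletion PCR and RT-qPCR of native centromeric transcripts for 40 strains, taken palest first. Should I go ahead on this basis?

What you will tally is pale colonies per gene class, so consider what makes a colony red. The reporter must be silent, the upstream purine pathway must supply the intermediate that Ade6 normally consumes, and that intermediate must be converted to pigment and accumulate in the vacuole. Only the first requirement concerns silencing.

Grader bias and pinning errors are reasonably covered by blinding and quadruplicates. Your adenine level and incubation are conventional, and the controls will show whether colour develops. Wrong library identities will be caught by deletion PCR among the strains you follow up.

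Those measures do not cover strains that silence normally but cannot turn red. Deleting an upstream adenine gene would do this, and my knowledge of yeast pigment formation suggests that defects in glutathione metabolism, vacuolar transport and mitochondrial function can too. These functions are largely broadly conserved, so the false positives would probably favour one side of your comparison.

Would RT-qPCR rescue matters? It would reject the impostors it tested, but taking the palest first could spend many of your 40 places on them and on already known strong mutants. Partial defects, which should be light or dark pink, might never be reached. You would have neither reliable colour frequencies nor a representative sample with which to correct them. I am confident that such impostors will occur, though I cannot say what share they will take.

A cheap distinction is available. Real derepression supplies Ade6 and should improve growth without adenine, whereas a pigment defect should not, and an upstream block prevents growth altogether.

So go ahead with the screen, but change how you shortlist. Pin the library in parallel onto adenine-free and adenine-rich plates, and use the growth ratio relative to wild type to identify candidates, including dark pink ones. Then draw your 40 at random within groups defined by gene class and strength of phenotype, instead of palest first, and weight the confirmation rates by group size. That gives you a rough but defensible comparison that includes partial defects.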